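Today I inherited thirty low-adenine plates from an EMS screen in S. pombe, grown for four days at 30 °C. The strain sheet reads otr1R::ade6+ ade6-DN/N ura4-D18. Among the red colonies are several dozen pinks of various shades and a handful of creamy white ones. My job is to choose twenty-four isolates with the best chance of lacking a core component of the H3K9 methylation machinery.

My instinct is to start with the whites as the strongest mutants, but that could fill my slots with the wrong ones. Losing Clr4 gives nearly white colonies with ade6-m210, yet leaves them clearly pink with our allele, ade6-DN/N. Extra whiteness here can come from defects in Hsp90, Mas5 or RNA polymerase II transcription, or from silencing of a pigment gene. It does not mean that more heterochromatin is gone.

So I will first plate the parent and clr4∆, both carrying ade6-DN/N, on the same medium for the same time. Experience differs between labs, and this will tell me whether the pattern holds in ours. I will then choose twenty-four colonies that match clr4∆, expecting them to be pink, and restreak them next to both controls.

I won't rank them by growth without adenine, where chaperone mutants beat clr4∆. Anything very slow or heat-sensitive on rich medium moves down my list. Because RNAi mutants are pink too, I will look for strongly raised tlh RNA, then require background H3K9me2 at both dg and tlh, relative to act1.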